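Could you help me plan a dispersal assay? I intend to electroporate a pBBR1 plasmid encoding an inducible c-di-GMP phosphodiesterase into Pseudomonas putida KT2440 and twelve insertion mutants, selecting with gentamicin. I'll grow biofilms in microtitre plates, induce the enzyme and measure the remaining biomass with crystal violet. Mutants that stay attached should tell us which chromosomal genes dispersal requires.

A clone with a damaged phosphodiesterase gene could also stay attached, so the most useful step is to verify the plasmid inside each candidate. In P. putida, certain pBBR1 plasmids carrying the cyclase gene rup4959 are reported to be rearranged after electroporation but intact after conjugation. Your insert is different, so that is a reason to check it whichever route you take.

1. Sequence your stock and confirm that inducing it disperses the wild type.

2. If the vector is mobilizable, triparental mating is a workable route, although this recipe has not been shown to outperform electroporation. Combine 0.75 mL each of overnight recipient, E. coli donor and E. coli pRK600 helper. Pellet, rinse and resuspend in 50 µL of fresh LB. Leave on a 0.45 µm filter overnight at 30°C, resuspend in 10 mL of M9, and plate on gentamicin at 50–100 µg/mL with nitrofurantoin at 100 µg/mL to remove the E. coli.

3. If you would rather electroporate, first put the same stock into the wild type both ways. Assay about 50 clones per route, and digest plasmid from any non-dispersers and a few normal clones alongside the stock. Keep electroporation if all its clones disperse and the digests match. Otherwise use mating, rechecking the stock if mated clones are altered too.

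4. Sequence the plasmid from every mutant that fails to disperse. A digest is an alternative, but it can overlook small changes.

5. Grow those mutants without gentamicin, identify sensitive colonies and confirm plasmid loss by extraction.

6. Mate in fresh plasmid and repeat the assay on around 50 exconjugants each, so that one odd clone cannot decide the result.

7. Complement mutants that still stay attached with an intact plasmid, leaving the assignment open where rescue is unclear or absent.

Take the clearly rescued mutants forward as your dispersal hits.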